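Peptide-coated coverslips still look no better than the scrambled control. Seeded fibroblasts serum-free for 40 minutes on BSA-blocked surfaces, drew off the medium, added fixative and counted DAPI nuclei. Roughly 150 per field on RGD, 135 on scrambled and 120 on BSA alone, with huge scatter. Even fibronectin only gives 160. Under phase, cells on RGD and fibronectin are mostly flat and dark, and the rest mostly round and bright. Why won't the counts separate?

It sounds as though you're fixing cells that have merely settled, because there's no wash before the fixative. DAPI counts those just like attached cells. The flat, dark cells on RGD and fibronectin suggest your coating is working.

1. Seed as before, including BSA and fibronectin controls.
2. At 40 minutes, wash three times with warm PBS containing calcium and magnesium, about 500 µL per well in a 24-well plate. Pipette down the wall and never let the surface dry.
3. Check under phase. Find the number of washes that nearly clears BSA while leaving fibronectin covered, then use it throughout. If pipetting is uneven, dip each coverslip through three beakers instead.
4. Fix in 4% paraformaldehyde for 10 to 15 minutes and count five to ten preset fields on each of three coverslips. Avoid swirling at seeding, which piles cells in the centre and adds scatter.

If BSA still holds many cells, block for an hour with 1% heat-denatured BSA and shorten attachment to 20 minutes. If only scrambled stays high, suspect nonspecific sticking and titrate the peptide down.

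You may also be able to rescue this run. Score the percentage of spread cells under phase, or stain the fixed coverslips with phalloidin and measure cell area, which should separate the surfaces even though the counts don't.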